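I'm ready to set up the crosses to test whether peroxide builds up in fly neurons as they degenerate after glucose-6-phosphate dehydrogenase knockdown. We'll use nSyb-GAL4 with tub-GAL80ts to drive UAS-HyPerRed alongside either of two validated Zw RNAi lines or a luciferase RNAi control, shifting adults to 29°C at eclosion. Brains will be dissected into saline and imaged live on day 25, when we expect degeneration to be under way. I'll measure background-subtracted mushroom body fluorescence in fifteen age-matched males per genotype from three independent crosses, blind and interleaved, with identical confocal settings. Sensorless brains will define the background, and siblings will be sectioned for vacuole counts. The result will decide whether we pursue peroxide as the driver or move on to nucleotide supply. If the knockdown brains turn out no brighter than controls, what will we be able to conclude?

HyPerRed brightness depends on how much sensor is present and on the pH around it, as well as on how oxidised it is. By day 25, your knockdown mushroom bodies may have lost axons and gained vacuoles, and the surviving neurons may make less protein from an nSyb driver. Metabolically stressed neurons may also acidify, which dims HyPerRed. A smaller, dimmer pool of more heavily oxidised sensor could therefore look just like a healthy control. The neurons with the most peroxide might even be the ones already gone.

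Several other worries are covered. The luciferase hairpin matches the number of UAS constructs competing for GAL4, all flies share the temperature shift, and two Zw lines make an off-target explanation unlikely. A shortage of NADPH should slow the sensor's return to its reduced state, but that would make knockdowns brighter, so it cannot explain a null. Sensorless brains and identical settings, however, do nothing to correct for sensor abundance, and vacuoles in siblings will confirm degeneration without telling you how much signal it cost.

As designed, then, equal brightness would leave the peroxide question open, and I am confident it would be too weak a reason to switch to nucleotide supply. I cannot say how large the dimming will be, but it is likely to be worst in exactly the brains where you expect most peroxide.

I would set up the crosses, but make the deciding measurement earlier, before appreciable vacuolation, perhaps around day 10 to 15. That is also when peroxide should be rising if it drives the damage. Take two precautions with that measurement. After each resting image, expose the same brain to saturating peroxide and then DTT, and express its resting signal within that range, which cancels sensor abundance. Also run parallel crosses with the peroxide-insensitive C199S sensor, checking its brightness against staining for sensor protein to reveal a pH shift. If both knockdowns then show a responsive sensor that is no more oxidised than in controls, and their siblings go on to degenerate, you will have reasonable grounds to put nucleotide supply first.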